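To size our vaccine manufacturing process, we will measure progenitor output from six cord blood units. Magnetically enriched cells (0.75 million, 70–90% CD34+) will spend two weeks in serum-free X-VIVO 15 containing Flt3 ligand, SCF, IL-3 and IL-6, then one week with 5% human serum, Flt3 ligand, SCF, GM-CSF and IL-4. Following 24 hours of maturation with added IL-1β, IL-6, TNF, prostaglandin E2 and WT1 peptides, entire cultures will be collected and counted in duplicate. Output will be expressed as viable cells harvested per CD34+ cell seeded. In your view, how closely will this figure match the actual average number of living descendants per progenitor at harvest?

Let's write the fraction out, with all viable harvested cells on top and seeded CD34+ cells underneath. The possible mismatch is that the top also includes anything derived from the CD34-negative contaminants. We start with 525,000–675,000 progenitors and 75,000–225,000 other cells, so even if every contaminant survived, we would add only about 0.1–0.4 cells per progenitor.

Could those contaminants multiply enough to matter? They are mostly mature blood cells. Monocytes divide little, and lymphocytes have no IL-2, IL-7 or sustained stimulus here, with the final day of peptide exposure too short for outgrowth. Meanwhile, we expect cord blood progenitors in these cytokines to expand by roughly tens of times or more. At an illustrative 50-fold expansion, carryover contributes under 1%.

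We might also leave adherent cells behind, but dendritic cells matured with prostaglandin E2 are mostly loosely attached, and we are collecting entire cultures, so that loss should be small.

We can expect the figure to match the true average closely, probably within ordinary counting error of roughly 10–20%. It is suitable for sizing total cell output, and we would multiply by the mature dendritic cell fraction when converting it to doses.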